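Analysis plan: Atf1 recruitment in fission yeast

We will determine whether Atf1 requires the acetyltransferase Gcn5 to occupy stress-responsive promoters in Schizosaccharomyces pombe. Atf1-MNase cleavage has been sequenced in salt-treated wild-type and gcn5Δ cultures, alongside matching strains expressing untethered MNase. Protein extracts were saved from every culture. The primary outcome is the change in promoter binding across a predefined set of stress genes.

We will first inspect MNase immunoblots and depth-scaled control tracks. Deleting gcn5 could alter the untethered enzyme's production or cleavage, making it a misleading denominator even at equal depth.

If either check differs by genotype, each library will supply its own reference. Signal in the 500 bp preceding each transcription start will be divided by signal in 500 bp centered on that gene's transcription end, provided ends are comparably accessible and lack Atf1. We will compare log2 ratios between genotypes. Untethered MNase will be scored separately as a negative control, and an equally large shift there will preclude a binding claim.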